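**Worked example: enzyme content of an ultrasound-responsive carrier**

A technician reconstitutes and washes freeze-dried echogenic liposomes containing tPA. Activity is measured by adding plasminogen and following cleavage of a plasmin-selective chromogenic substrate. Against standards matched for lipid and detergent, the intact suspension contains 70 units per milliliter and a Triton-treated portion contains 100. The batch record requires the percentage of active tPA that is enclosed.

The usual first choice is to subtract intact from lysed activity, and here it is correct. That calculation fails when the substrate reaches enclosed tPA, as small peptides can in freeze-dried echogenic liposomes. Direct peptide assays then require measurement of the activity protected from the inhibitor PAI-1. In this example, however, tPA acts on plasminogen, a large protein from which enclosed enzyme is shielded. The peptide merely reports the plasmin formed.

Treat one aliquot with 0.5% Triton X-100 for five minutes and another with an equal volume of buffer. Dilute both into the calibrated range, subtract blanks, and convert the readings using their matched standards. Then calculate **100 × (lysed − intact)/lysed**. The batch record should show 100 × (100 − 70)/100, or 30%. This represents shielded enzyme, whose precise location remains unproven.

Reports on the permeability of these carriers are mixed. When adopting a new formulation, run wells without plasminogen to confirm that direct peptide cleavage contributes negligibly.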